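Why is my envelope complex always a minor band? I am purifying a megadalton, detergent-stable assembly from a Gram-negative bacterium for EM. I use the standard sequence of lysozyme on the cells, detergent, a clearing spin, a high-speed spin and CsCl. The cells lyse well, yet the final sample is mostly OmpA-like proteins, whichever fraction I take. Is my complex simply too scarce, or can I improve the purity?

You can probably improve it by digesting the wall later. Good lysis does not mean the peptidoglycan is gone. Fragments that lysozyme could not reach seem to hold OmpA-like proteins in particles small enough to escape the clearing spin but large enough to accompany your complex through the rest.

Lyse the cells on ice in buffer with 1% dodecyl maltoside (DDM), clarify at 10,000 × g, and pellet at about 140,000 × g for 40 minutes. Resuspend in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. **Incubate for 15 minutes at 37 °C and pellet again.** The contaminants should now remain in the supernatant, and you can take the pellet on to CsCl. For a fragile complex, try a cooler, longer incubation.

This has not been tested widely, and the role of the fragments is inferred. Run half a batch each way and use mass spectrometry to see whether your subunits become the major bands.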